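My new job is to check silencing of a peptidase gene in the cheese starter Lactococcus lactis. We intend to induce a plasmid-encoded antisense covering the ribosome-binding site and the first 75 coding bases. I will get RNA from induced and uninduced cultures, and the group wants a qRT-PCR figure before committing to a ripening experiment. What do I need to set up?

My instinct is to put primers far downstream, clear of the antisense. But with paired-termini antisense against S. epidermidis yycF, that position can look unchanged while binding-site signal plunges. Findings vary between labs, and mine is another organism, so I'll treat this as something to look for. A second pair costs little.

I'll make my main amplicon run from a primer at +25 to +45 to one at +125 to +145. The construct lacks the second site and can't amplify exponentially. The downstream pair goes beside it, with plasmid-only template and an empty-vector strain, with and without inducer, as controls. I'll request early and late harvests in case the response fades.

Each amplicon gets its own 2^(−ΔΔCt), using reference-normalised Ct, induced minus uninduced.

If the antisense gets the message cut and the tail survives, my downstream pair would be counting debris. If it instead clings to intact message and obstructs my enzymes, the main pair would overstate the loss. I'll pool the two RNAs equally before reverse transcription and look for a reading well beneath their linear mean.

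I'll report both positions, and measure peptidase activity if that pool reads low or neither signal drops.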